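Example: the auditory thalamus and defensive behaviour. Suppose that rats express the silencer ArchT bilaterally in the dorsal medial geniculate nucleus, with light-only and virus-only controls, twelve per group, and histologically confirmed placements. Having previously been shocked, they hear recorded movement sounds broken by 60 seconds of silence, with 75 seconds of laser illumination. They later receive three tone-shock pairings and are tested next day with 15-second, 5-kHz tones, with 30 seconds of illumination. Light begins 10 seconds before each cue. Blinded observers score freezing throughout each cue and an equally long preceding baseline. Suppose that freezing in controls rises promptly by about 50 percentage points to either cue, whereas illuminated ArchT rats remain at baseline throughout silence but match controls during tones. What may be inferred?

The light-only and virus-only groups show that neither illumination nor ArchT expression alone explains the loss of freezing. Normal freezing to tones shows that illuminated ArchT rats can still hear and can still freeze.

The main concern is that the tests differ in duration. Longer illumination might produce a slowly developing impairment, or a longer scoring window might reveal a failure to sustain freezing. Either explanation requires the early response to silence to be intact. However, light begins 10 seconds before both cues, so the first 15 seconds of silence match the tone exactly in illumination history. Controls freeze promptly in that interval, while ArchT rats remain at baseline. The dissociation is therefore present before the durations diverge.

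A second possibility is that the conditioned tone is simply a stronger stimulus that survives partial silencing. Similar rises of about 50 points in controls give little support to this, and a general weakening would be unlikely to abolish one response while leaving the other unchanged. The cues do still differ in training history and test order, so the result does not identify which property makes silence dependent on this region.

The supported inference is that activity in the targeted dorsal medial geniculate region is needed for freezing to the cessation of movement sounds, but is dispensable, at this degree of silencing, for expressing conditioned freezing to the tone. Duration does not explain the difference. Whether the nucleus detects sound offset itself or relays that signal, and whether it contributes to tone learning, remain untested.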